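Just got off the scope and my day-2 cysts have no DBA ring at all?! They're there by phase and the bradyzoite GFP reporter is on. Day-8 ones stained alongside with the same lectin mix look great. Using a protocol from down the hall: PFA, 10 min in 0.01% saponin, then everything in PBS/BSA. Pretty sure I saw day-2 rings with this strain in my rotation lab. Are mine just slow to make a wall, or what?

My bet is that the lectin isn't getting in. Ten minutes in 0.01% saponin followed by plain PBS/BSA is very mild, and can leave the wall unstained at days 1 to 3. DBA has to cross both the host plasma membrane and the membrane around the cyst to reach the wall. Toxoplasma cysts usually show some DBA staining by day 2, so I wouldn't blame the strain yet.

Your day-8 cysts show that the lectin works, but they don't prove that it can reach the young ones. Cysts become more sensitive to detergent as they mature, so the same pulse can open old ones and leave young ones sealed.

The quickest test is to restain a day-2 coverslip, even the one you just imaged if you can unmount it. Give it 0.2% Triton X-100 for 15 minutes, block in 3% BSA for 30 minutes, and add DBA at your usual concentration (typically 5 to 10 µg/mL) for an hour. Include a day-8 coverslip. GFP should survive this. If rings appear, it was access, and you can use Triton for wall staining from now on. A gentler option for day 2 is 0.01% saponin in a 30-minute block and throughout the stains and washes.

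If you also stain membrane proteins, keep your current pulse on a parallel coverslip at each age. Triton or even continuous 0.01% saponin can strip proteins such as GRA5 from mature cysts, making them seem to move inward. Sensitivity varies by protein, so check yours at both ages.

The next possibility is that the rings are there but faint. Young walls are thin and can be patchy, so settings chosen for day 8 can miss them. Set the exposure on the day-2 sample itself and take a short z-stack through GFP-positive vacuoles.

If they're still blank after Triton and a longer exposure, slow wall formation becomes believable, since the reporter can come on before there's much wall. Fix days 2, 3, 4 and 5 with the Triton protocol, and score the fraction of GFP-positive vacuoles with rings. For alkaline induction, also check that the medium is holding at about pH 8.1 to 8.2, and ask your rotation lab for their induction and staining conditions.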